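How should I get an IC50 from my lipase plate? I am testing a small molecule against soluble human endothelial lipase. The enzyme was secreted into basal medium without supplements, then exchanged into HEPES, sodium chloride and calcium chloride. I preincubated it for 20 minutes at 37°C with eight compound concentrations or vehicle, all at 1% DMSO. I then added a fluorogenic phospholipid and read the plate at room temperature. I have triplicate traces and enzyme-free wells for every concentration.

Normalize to the DMSO wells from the same plate and fit a standard dose-response curve.

A shared vehicle control can mislead with this enzyme when the test wells and controls differ in heparin, which is often used to release it from cells. At 37°C, 1 U/ml heparin can speed inactivation enough to resemble roughly 40% inhibition after half an hour. Wells containing it therefore need a reference with the same dose and the same time in the warmth. Your collection medium, exchange buffer and vehicle contain no heparin, so you can proceed in the usual way.

1. Fit a slope to the early, linear part of every fluorescence trace.
2. Subtract the slope of the enzyme-free well at the corresponding compound concentration.
3. Average the corrected slopes of the vehicle wells, and confirm that this value is comfortably above background.
4. For each test well, calculate percent inhibition as 100 × (1 − corrected test slope / mean corrected vehicle slope).
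5. Plot inhibition against the logarithm of concentration and fit a four-parameter logistic curve. Its midpoint gives the IC50. If your concentrations do not define both plateaus, extend the range.
6. Repeat on separate days and report the variation between runs, since triplicate wells mainly reflect pipetting and reading error.

The enzyme does lose a substantial share of its activity during 20 minutes at 37°C without any help. Your vehicle wells spent those same 20 minutes there, so dividing by their rate already allows for that loss. Keep using them as the denominator, because a fresh aliquot taken from ice would credit spontaneous decay to your compound.

State the preincubation time, temperature and substrate concentration alongside the IC50, since each can influence its value. The controls already on your plate are sufficient for this calculation.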